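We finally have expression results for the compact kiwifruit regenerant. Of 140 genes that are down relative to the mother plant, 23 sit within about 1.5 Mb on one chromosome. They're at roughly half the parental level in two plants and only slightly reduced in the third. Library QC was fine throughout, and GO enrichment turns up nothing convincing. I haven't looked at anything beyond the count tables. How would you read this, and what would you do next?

My best bet is a deletion of one copy of that segment, assuming a diploid, with the third plant a chimera of deleted and intact cells. Compare each plant separately with the mother, since pooling or requiring agreement could hide it. Regional silencing is less likely, and a positional effect needn't produce GO enrichment.

1. Plot each plant's fold changes along the chromosome, including nonsignificant genes. A deletion should lower most of them. Check that the 23 aren't one tandem family.
2. In your existing BAMs, examine SNPs heterozygous in the mother. Expect one allele to vanish in two plants and be reduced in the third. Scan the other chromosomes too, as plants may carry different deletions.
3. Confirm with genomic qPCR or ddPCR at three loci inside and two outside, or 10x sequencing alongside the mother. Half dosage means deletion, while normal dosage points to silencing and methylation testing.

Sample roots and several shoots of all three separately, since any could be chimeric, and propagate from those with consistent loss. Genotype more plants, ideally dozens, to see how common the deletion is and whether it tracks compactness.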